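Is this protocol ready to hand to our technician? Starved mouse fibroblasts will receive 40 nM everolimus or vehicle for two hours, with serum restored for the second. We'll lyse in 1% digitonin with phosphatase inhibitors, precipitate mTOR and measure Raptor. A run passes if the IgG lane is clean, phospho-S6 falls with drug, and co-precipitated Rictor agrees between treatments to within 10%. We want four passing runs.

One of your acceptance rules takes something known about a pathway's activity and applies it to a physical association. That transfer is unsafe, because signaling is shaped by phosphatases and feedback in intact cells, and association is scored only after extraction. When a supposed constant responds to treatment, a quality filter starts rejecting correct experiments.

Your Rictor rule would do this. Sound runs could fail, and those that passed would tend to be the ones where noise concealed the drug's effect.

In fibroblasts handled this way, everolimus reduces the Rictor recovered with mTOR, along with the Raptor, even though phospho-AKT S473 is unaffected. The mechanism hasn't been worked out, but the drug's short-term selectivity for mTORC1 signaling clearly doesn't extend to the co-IP.

Delete that rule before handing over. Judge each IP by its mTOR yield and clean IgG lane, and keep phospho-S6 as evidence that the drug acted. Have the technician record Rictor as a result, dividing each partner by precipitated mTOR and then by the matching vehicle ratio. Add phospho-AKT from the same lysates, and go ahead with your four runs.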